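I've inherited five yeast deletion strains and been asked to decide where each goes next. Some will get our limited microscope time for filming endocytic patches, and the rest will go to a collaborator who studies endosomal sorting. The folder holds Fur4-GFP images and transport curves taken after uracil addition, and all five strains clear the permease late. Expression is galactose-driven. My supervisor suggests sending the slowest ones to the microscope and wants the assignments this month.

These assignments depend on why each strain retains Fur4. Clearance in uracil is the net result of entry and return, so my slowest strain might internalize perfectly well and keep sending the permease back. Replacing everything with a cycloheximide chase would also mislead me. The drug blocks Fur4 recycling, so a sorting mutant could look normal and get dropped. I need both treatments side by side.

1. I'll establish the block in our hands using vps37Δ, since wild type sends Fur4 to the vacuole and offers no recovery to block. After 90 minutes in galactose and 20 in glucose to stop expression, I'll read uptake and starve for carbon for about an hour.
2. Once the surface is dark, I'll divide the cells between glucose and glucose with 0.1 mg/ml cycloheximide. At 3, 10, 30 and 60 minutes, I'll image them and calculate 100 × uptake / pre-starvation uptake. I need to see recovery confined to the drug-free half, because the evidence for this effect is narrow and its mechanism is unknown.
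3. I'll prepare the five mutants and wild type with surface Fur4, using the same shutoff. Each gets 40 µg/ml uracil in one flask and cycloheximide in another, with sampling for up to two hours.
4. I'll graph the percentage of starting uptake on a logarithmic scale against time, treating the cycloheximide slopes as internalization rates.
5. Strains that remain slow in the drug get the patch imaging. Strains that lag only in uracil become candidates for our collaborator, since faulty multivesicular body sorting could increase their recycling.
6. Before shipping those, I'll look for normal Fur4 ubiquitination at the surface and no added 5-fluorouracil sensitivity when the deletion is combined with an ESCRT mutation. I want that support because I'm comparing different endocytic triggers.

I'll label the assignments provisional, as a small entry defect could hide behind apparently equal slopes.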